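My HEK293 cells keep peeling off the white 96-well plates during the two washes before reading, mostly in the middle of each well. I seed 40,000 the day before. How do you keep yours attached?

Poly-D-lysine coating and gentler washing usually fix this. Bare centres suggest the liquid jet or aspirator is hitting the cells directly.

Coat with 50 µL per well at 50 µg/mL for an hour, rinse twice with sterile water and let dry. Wash with warm HBSS containing calcium and magnesium, since cold or calcium-free buffer loosens HEK293s. Dispense slowly against the wall and aspirate from the edge, leaving about 20 µL behind.

Seeding 40,000 is reasonable, but if they lift as a sheet, try 25,000, or 15,000 two days ahead. Practise on a clear plate so you can see which step strips them.

If they still peel, drop to one wash or, if your assay allows, wash them in suspension and plate just before reading.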